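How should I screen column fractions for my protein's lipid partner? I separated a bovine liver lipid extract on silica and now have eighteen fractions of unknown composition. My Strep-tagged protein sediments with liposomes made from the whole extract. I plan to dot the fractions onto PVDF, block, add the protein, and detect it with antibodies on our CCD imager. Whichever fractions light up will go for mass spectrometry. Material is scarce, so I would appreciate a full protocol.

Best answer: Change one thing in your plan, and add the protein together with the blocker. Whether the dots are pure lipids or column fractions, blocking ahead of time can reduce or abolish binding, and you could discard the very fraction you want. The working theory is that blocker covers the small head groups if it gets there first. Added together, your protein has a chance to compete, while the abundant blocker still coats the PVDF.

1. Dissolve the fractions in 65:35:8 chloroform:methanol:water. Spot 0.5–1 µL of each, using tenfold dilutions from 10 to 0.01 mg/mL as material allows. Include solvent alone, a nonbinding lipid and the whole extract.
2. Let the membrane dry for 30–60 minutes.
3. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST), since old buffer can make the assay fail. Mix in your protein at 1–5 µg/mL.
4. Lay the dry, unblocked membrane directly in that mixture. Rock for 1.5 hours at room temperature or overnight at 4°C.
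5. Wash in PBST four times, for 10 minutes each.
6. Apply anti-tag antibody and then HRP secondary, each for one hour at room temperature in blocking buffer. Repeat the washes after each.
7. Add chemiluminescent substrate and image below saturation.

Run an unrelated Strep-tagged protein and a known protein–lipid pair as controls. If the dots are faint, concentrate the lipid. Bigger drops mostly spread wider, and more protein invites background.

This advice rests on limited, mostly qualitative evidence, so I cannot promise a particular gain. You can check it without using up fractions by probing two strips of whole extract, one in each order, with equal time in protein and a shared exposure. Either order can give false positives, so confirm the lipid you identify by liposome sedimentation or microscale thermophoresis.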